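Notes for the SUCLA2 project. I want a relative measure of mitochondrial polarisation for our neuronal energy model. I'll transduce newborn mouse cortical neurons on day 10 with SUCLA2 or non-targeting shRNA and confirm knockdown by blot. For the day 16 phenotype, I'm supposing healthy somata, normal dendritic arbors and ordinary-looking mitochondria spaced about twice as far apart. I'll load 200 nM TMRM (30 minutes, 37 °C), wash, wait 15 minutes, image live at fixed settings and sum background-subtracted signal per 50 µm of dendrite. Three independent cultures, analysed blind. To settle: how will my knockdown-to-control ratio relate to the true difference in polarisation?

Your sum depends on both the dye in each mitochondrion and the number of mitochondria in 50 µm. Doubling their spacing at unchanged size halves the signal even if polarisation is identical. Through the Nernst relation, that would mimic roughly 18 mV of depolarisation, which could swamp or reverse a real effect.

TMRM also quenches itself when concentrated in the matrix, and 200 nM is likely to reach that range. Washing then lets dye drain out, so after 15 minutes you may have partly quenched, unequilibrated mitochondria. This can compress brightness differences between organelles, but it won't restore the signal from missing ones.

Expect your ratio to be about half the true per-mitochondrion fluorescence ratio, so roughly 0.5 with no change in potential. Simply doubling it won't fix the loading problem. Instead, equilibrate with about 10–20 nM TMRM, keep it in the bath, and measure mean intensity within individual mitochondria, outlined with a potential-independent marker such as mitochondrially targeted GFP. Divide by nearby cytosolic signal to allow for plasma membrane potential, confirm that FCCP collapses the signal without an initial dequenching flash, and report mitochondrial density separately.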